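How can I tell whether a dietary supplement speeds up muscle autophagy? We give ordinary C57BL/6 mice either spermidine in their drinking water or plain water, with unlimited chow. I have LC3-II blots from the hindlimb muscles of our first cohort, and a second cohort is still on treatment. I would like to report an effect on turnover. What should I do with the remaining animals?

LC3-II abundance alone cannot separate production from removal. Within each water group, inject vehicle or 0.4 mg/kg colchicine intraperitoneally at 0 and 24 hours, harvest at 48, and compare the rises over vehicle. Fed mice usually respond, but experience varies between labs, so first confirm accumulation in your fed, unsupplemented animals. Should that fail, basal turnover remains unresolved. In that case, or to study induced flux, add arms fasted during dosing, with ethical approval, water, close monitoring and the shortest effective fast. Avoid increasing colchicine, because 0.6 mg/kg can kill mice.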